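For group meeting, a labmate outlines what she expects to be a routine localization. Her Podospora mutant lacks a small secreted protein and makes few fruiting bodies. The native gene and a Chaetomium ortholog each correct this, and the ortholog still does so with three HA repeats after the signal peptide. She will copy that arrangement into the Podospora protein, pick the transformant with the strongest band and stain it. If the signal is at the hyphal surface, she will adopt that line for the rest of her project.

The plan is missing a test of whether the new fusion restores fruiting. In small secreted fungal proteins, the same tag at the same position can spare one ortholog and inactivate the other. An inactive fusion can also be expressed and delivered to the native compartment. Her line could therefore pass both proposed checks while making protein that does nothing. I recommend the following changes.

First, make the constructs comparable. The tagged and untagged Podospora genes should have the same signal peptide and regulatory sequences and go into the same mutant strain.

Second, and most important, keep about three independent fusion lines and count their fruiting bodies beside the untagged complement, the mutant with empty vector and the wild type. A usable fusion should fruit about as well as the untagged complement. Band strength is no basis for choosing among designs.

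Third, if rescue fails, blot culture supernatants with an antibody to the protein itself, so that tagged and untagged forms can be compared. A scarce fusion means that expression needs attention. If it is well secreted, the first thing to try is a different tag, position or ortholog. A site that fails with one tag can retain some activity with another, so she need not abandon the N terminus. Each redesign needs its own fruiting test, and her schedule should allow for none of them working.

Fourth, image a rescuing fusion beside an untagged control. Fractionate that strain and the wild type, and blot with compartment markers to see whether fusion and native protein occur together. An antibody that recognizes only denatured protein will do. Agreement supports the compartment, but does not validate puncta or other fine patterns.

She should set up the fruiting comparison now and adopt the Podospora fusion if it matches the untagged complement. Otherwise, she should take the working Chaetomium fusion through the fourth step as her surrogate.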